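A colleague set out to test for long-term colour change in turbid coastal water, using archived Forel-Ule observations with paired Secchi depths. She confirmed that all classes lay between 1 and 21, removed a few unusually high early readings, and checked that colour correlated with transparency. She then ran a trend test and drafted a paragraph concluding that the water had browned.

The conclusion is premature. Her checks could all pass if early crews mostly used Forel's classes (1-11) without Ule's (12-21), and the deleted readings may have been correct.

She should restore them, then plot the yearly share of classes above 11 among samples with Secchi depths of around 2 m or less. Periods near zero, where full-scale years suggest many, should go entirely, even with no recorded change of kit. Because capping is only inferred, she should show how the trend changes when restricted to years of consistent Ule use.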